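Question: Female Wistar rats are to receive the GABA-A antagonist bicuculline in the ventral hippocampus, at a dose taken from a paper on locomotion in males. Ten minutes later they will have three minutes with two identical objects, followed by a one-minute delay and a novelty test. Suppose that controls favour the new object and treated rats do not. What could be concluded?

Model answer: A dose accepted for one purpose, in one population, is being carried into another. Effects too subtle to matter in the first assay may dominate the second, especially if it depends on subjects choosing to pay attention. Here, three minutes of opportunity need not yield equal study of the objects, and drug-induced disturbance could inflate the apparent memory loss. The result would establish only impaired novelty preference.

There is a specific reason for caution. Picrotoxin blocks the same receptors, and its published subconvulsive ventral dose of 150 ng per side can elicit seizure signs in most rats and depress sampling. Neither avoiding stress nor dropping to 100 ng reliably prevents this. Laboratories disagree, and the extension to bicuculline in females is a suspicion to be tested. It would also be wrong to dismiss memory because the delay is short, since silencing the dorsal hippocampus can impair one-minute recognition.

The investigators should score shakes, twitching, wild running and clonic movements from infusion onwards, compare sample exploration and line crossings between groups, and check whether the deficit follows the signs. If signs occur, they should repeat at a lower dose. A deficit in sign-free rats that sample normally would support a memory account, though excluding nonconvulsive seizures requires electrophysiology.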